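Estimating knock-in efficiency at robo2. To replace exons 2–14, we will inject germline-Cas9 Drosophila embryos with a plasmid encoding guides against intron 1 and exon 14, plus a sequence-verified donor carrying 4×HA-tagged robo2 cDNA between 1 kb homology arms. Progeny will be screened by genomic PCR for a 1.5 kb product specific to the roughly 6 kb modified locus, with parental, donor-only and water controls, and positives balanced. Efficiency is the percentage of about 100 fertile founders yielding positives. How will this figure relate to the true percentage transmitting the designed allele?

Let's draw what our PCR sees. A 1.5 kb product can span one 1 kb arm, linking flanking genomic DNA to the insert. That establishes one junction of a roughly 6 kb allele and says nothing about the other end.

Now let's ask what else the donor can do. Assuming the usual circular plasmid, it can integrate whole through a crossover in one arm, bringing its backbone and sometimes extra copies. We would get a perfect junction while potentially keeping exons 2–14. The cDNA also shares sequence with those exons, offering internal places for recombination to finish. Both routes can give positive flies without the designed replacement, especially when only one genomic site is cut. Plasmid integration is common enough in fly editing that we can't treat it as negligible.

The guides may have a second job too. The exon 14 target may be present in the cDNA, and the intron 1 target in an arm. Unless those sites were removed or mutated, Cas9 can cut the donor or recut the edited allele, encouraging indels and end-joined insertions. Sequence verification alone doesn't prevent this. Our parental, donor-only and water controls would all stay clean, because these are real genomic junctions, and balancing would simply preserve them.

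Pulling the other way, we could miss founders that transmit rarely if we screen few progeny. Adequate sampling shrinks that error, but we have no reason to expect the two errors to cancel.

So we should expect our figure to overestimate the percentage transmitting the designed allele, possibly substantially, by an amount this screen cannot reveal. We should call it the junction-positive rate, then check balanced lines for both junctions, absence of backbone and loss of the original exon–intron region. Amplifying the whole locus with primers outside both arms and sequencing it confirms the structure, and only founders with a confirmed line should count.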